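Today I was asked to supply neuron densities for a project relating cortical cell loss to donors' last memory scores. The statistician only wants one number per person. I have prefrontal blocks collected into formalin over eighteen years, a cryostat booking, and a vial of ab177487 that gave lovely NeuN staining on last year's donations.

My densities could end up measuring storage time. That rabbit antibody can fail after five years in formalin, making early donors look depleted. I'll pilot mouse Abcam ab104224 at 1:5,000, since it can work after twenty. Both are monoclonal, so only performance in equally old tissue should decide. Experience differs between labs, which means checking my oldest and newest blocks first. I'll also send fixation years as a covariate for the memory model. Any supporting stains need separate adjustment, because NeuN, Nissl and Iba1 fade while GFAP may strengthen.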